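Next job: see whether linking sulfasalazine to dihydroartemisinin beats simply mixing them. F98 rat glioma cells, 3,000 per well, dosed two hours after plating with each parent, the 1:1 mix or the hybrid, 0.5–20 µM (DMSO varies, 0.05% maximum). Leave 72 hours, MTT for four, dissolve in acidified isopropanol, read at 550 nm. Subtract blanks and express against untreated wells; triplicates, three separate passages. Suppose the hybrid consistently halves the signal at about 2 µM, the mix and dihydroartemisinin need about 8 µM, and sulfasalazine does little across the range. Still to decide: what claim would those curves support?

Your treated wells contain DMSO and your reference wells don't, so any solvent effect won't cancel on normalisation. It would have to be large to create this gap, though, and 0.05% is well below the levels that usually affect such cells. Sulfasalazine doing little across the range also gives you a practical check on the solvent, and the hybrid works at a lower dose, where it presumably brings less DMSO. I would dismiss that explanation.

The mix does need a clear concentration label. If 8 µM means 8 µM of each parent, the hybrid has a fourfold advantage per dihydroartemisinin unit. If it means 4 µM of each, the advantage over the mix is twofold. The ranking survives either way.

MTT also reports reducing activity as well as cell number, and these compounds can alter redox metabolism. After 72 hours, though, a reproducible shift of this size most likely reflects fewer viable cells. Sulfasalazine's yellow colour contributes little at 550 nm in acidified solvent.

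You could claim that the hybrid is about four times as potent as dihydroartemisinin or the equimolar mixture at reducing MTT-measured viability of F98 cells over 72 hours, assuming the mix is expressed per component. Linking therefore beats mixing in this assay, while free sulfasalazine adds little at these doses. The curves would not distinguish killing from growth arrest, or establish synergy, cystine transporter inhibition or tumour selectivity, since better uptake or stability could produce the same advantage.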